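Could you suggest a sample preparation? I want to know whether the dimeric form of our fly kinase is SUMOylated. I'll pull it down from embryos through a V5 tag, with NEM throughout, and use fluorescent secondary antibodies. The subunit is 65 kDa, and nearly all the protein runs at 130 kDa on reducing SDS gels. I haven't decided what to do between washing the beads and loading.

Start from that doubled mass, which says the subunits hold together under conditions meant to separate them. Recognition takes physical contact, and a site enclosed by surviving structure reads as though it weren't there. Protein purifiers may face something similar when soluble histidine-tagged fusions fail to stick to nickel resin. Overnight detergent treatment improves capture, possibly by uncovering the tag.

For you, the site at risk is on SUMO. You could get a handsome V5 band, nothing in the SUMO channel, and drop a correct hypothesis.

Because an SDS-resistant dimer can keep SUMO hidden on the membrane, you should deliberately release its monomers. Reserve some beads for a dimer-preserving preparation. Give equal portions a long incubation in 2× loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. Try 5, 15, 30 and 60 minutes at 95°C as untested starting points, going cooler and longer if the protein fragments. Take the mildest condition that yields almost entirely monomer, and look near 80–85 kDa for a band with both V5 and SUMO that strengthens relative to the reserved portion.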